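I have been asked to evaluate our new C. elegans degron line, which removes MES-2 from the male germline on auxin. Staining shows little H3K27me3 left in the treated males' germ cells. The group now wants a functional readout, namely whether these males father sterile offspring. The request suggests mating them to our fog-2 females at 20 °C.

What would fertile offspring tell me? Very little, because I don't know that even completely unmarked sperm cause sterility with those females. The phenotype is reported to need mes-3 heterozygosity and fem-2(ts) together in the mother. I could end up discarding a good degron because I chose the wrong females.

So I need mes-3(bn35)/hT2-GFP; fem-2(b245ts), kept at 15 °C. I'll put L4s at 24 °C a generation early, collect their green daughters and check that they have no self-progeny. All mating and offspring growth will happen at 15 °C.

These mothers get four kinds of father: treated degron males, untreated ones, non-green mes-3 sons of heterozygotes from the 15 °C stock, and their green brothers. The last two tell me whether the assay works. I expect the mutant fathers to give mostly sterile offspring, heterozygotes included, so zygotic rescue shouldn't be my first explanation for a blank.

I'll run three independent rounds and compare matching offspring genotypes. Evidence on other maternal backgrounds is thin. If we still want fog-2, I'll test it beside fem-2 with identical temperature histories.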